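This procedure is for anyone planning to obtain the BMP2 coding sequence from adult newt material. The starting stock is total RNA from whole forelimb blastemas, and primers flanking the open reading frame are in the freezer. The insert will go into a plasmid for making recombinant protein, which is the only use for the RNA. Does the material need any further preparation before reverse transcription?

It needs only the routine preparation. Cell origin matters when enrichment in a blastema is credited to resident cells, because adult newt erythrocytes carry growth factor transcripts and gather in blastema vessels. Labs differ in what they find on this, so anyone making such a claim should check their own tissue. Here the product is a clone, and a correct coding sequence serves equally well whichever cell supplied it.

1. Check RNA integrity, because broken templates make full-length products hard to recover.
2. Treat with DNase to remove genomic template, then inactivate the enzyme to protect the cDNA.
3. Reverse transcribe with oligo(dT) to copy the mRNA. Include a reaction without reverse transcriptase to reveal leftover DNA.
4. Amplify with a proofreading polymerase to limit copying errors.
5. Purify the band of the expected size and clone it, so that side products stay out of the vector.
6. Sequence several clones to confirm identity and reading frame.

Use the whole-blastema stock, and take a verified clone forward to expression.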